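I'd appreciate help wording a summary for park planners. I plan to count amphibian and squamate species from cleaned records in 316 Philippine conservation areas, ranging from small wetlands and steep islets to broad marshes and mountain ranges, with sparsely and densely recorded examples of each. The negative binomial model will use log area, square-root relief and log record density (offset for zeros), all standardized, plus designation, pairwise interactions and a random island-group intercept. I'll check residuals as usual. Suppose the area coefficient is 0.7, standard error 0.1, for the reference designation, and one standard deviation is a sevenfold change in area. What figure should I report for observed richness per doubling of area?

Let's first undo the standardization. A sevenfold increase in area adds 0.7 to log expected richness. A doubling is ln(2)/ln(7), or 0.356 standard deviations, so we multiply richness by exp(0.7 × 0.356), about 1.28. Carrying through the coefficient's 95% interval, roughly 0.50 to 0.90, gives us 1.20 to 1.38.

Could area, relief and record density be too entangled to separate? We would need one to be nearly predictable from the others. Here we have small and large sites, both flat and steep, with sparse and dense recording in each group. That spread breaks up the correlation, and any remaining inflation of uncertainty is already included in the standard error of 0.1.

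Next we ask what else our adjustments do to the coefficient's meaning. With interactions and centered predictors, it describes the reference designation at average transformed relief and record density. Elsewhere, we must add the relevant interaction terms before converting. The island-group intercept changes baseline richness but cancels out of our ratio, and the constant added to handle zero densities leaves the area conversion unchanged.

Holding record density fixed also means that twice the area has twice the records, assuming density is records per unit area. Some of the gain can therefore reflect more opportunities to detect species. That would matter for a claim about true richness, but we are reporting observed richness, so we only need to make the comparison clear.

We can report about 28% per doubling: “Among conservation areas of [reference designation] with typical relief and recording density, a site twice as large has about 28% more recorded amphibian and squamate species (95% confidence interval 20–38%), given the same number of records per unit area.” We should add that this compares existing sites and does not guarantee the same gain from extending a particular boundary.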